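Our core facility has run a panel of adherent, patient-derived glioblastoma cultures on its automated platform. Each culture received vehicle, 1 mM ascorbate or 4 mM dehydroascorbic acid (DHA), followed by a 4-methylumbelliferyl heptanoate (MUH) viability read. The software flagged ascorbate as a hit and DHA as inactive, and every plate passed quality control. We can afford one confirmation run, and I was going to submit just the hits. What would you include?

Include DHA for every culture, because "inactive" is your least secure call. MUH measures esterase activity per well, and it can appear normal after DHA despite a deficit of up to about half in cell protein. Plate quality checks cannot reveal that. Retesting only ascorbate would probably produce reassuring agreement and leave any error in place.

Ask for separate 24- and 48-hour plates, with vehicle wells in the linear range of both assays. Have the platform read MUH, immediately wash and fix the same wells in cold 10% trichloroacetic acid, and run a standard sulforhodamine B protein stain. Have it also image parallel wells for counts, starting before dosing. For each assay and culture, report 100 × (treated − blank) / (vehicle − blank).

Wherever protein and counts drop, reclassify DHA as active even if MUH is unchanged. Reserve "kills" for cultures checked with a dead-cell stain.

Support for this pattern comes from a narrow set of glioblastoma lines, and your cultures may differ. Return to MUH alone only where it matches counts under DHA treatment.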